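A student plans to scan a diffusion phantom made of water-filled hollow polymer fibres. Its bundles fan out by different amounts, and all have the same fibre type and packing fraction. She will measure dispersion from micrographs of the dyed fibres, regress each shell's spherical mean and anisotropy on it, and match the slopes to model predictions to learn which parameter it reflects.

**When does a regression on dispersion alone mislead?**
It misleads when dispersion varies with other features, whose effects enter its slopes. In fixed, partly lesioned macaque white matter, this makes myelin dispersion look like extra-axonal signal replacing intra-axonal signal.

**Can that happen in her phantom?**
No. Packing and fibre type are constant, so fanning varies independently and there is no shared variance to remove.

**How should she proceed?**
She should run the single regression as planned, plot its slopes against the winning prediction, and report that parameter if the patterns match.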